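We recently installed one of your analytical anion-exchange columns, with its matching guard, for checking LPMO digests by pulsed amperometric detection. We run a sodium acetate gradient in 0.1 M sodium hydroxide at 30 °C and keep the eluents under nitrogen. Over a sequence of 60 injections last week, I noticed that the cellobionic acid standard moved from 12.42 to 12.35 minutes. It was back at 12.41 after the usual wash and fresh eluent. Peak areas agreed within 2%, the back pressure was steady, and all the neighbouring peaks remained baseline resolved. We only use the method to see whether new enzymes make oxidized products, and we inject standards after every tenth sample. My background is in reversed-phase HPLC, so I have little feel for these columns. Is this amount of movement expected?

Yes, that is entirely normal. A shift of 0.07 minutes is about 0.6% over 60 injections, which is good stability for this type of column. With steady pressure, consistent areas and baseline resolution, there is nothing to fix.

Retention tends to shorten slightly as traces of carbonate from the eluent, along with sample components, occupy exchange sites. Washing and fresh eluent reverse this, just as you saw. Your standards after every tenth sample are ample for identifying oxidized products, so simply compare each digest with the nearest one.

For future runs, these habits will keep it that way:

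- Make eluents from 50% sodium hydroxide solution and degassed ultrapure water, since pellets carry carbonate, and continue keeping them under nitrogen.
- Keep the re-equilibration time identical between injections, because retention is sensitive to residual acetate.
- Continue your usual wash between sequences, bringing it forward only if drift starts to blur peak assignments or resolution falls.

When screening a new enzyme, include controls without reductant and without enzyme, since background peaks are more likely to mislead you than drift of this size. Last week's results are fine to use.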